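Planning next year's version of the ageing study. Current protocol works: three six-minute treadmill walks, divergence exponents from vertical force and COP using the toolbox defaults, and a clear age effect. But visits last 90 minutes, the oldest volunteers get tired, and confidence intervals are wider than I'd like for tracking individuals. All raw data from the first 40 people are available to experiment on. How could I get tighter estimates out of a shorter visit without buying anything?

My best bet is to average exponents over several shorter segments, with the analysis settings fixed for everyone. I'd aim for four three-minute walks with seated rests, but test that on your 40 datasets first. Walking takes only 18 of your 90 minutes, so also move questionnaires and screening ahead of the visit and prepare the equipment beforehand. That may save the most time.

Start with the processing. Use equal stride counts, resample to an average of 100 points per stride, and apply one delay and embedding dimension per signal, since estimating them for each trial adds noise. Try a dimension of 5 or 6 and the group's median mutual information delay. Drop the long-term exponent if you use it, as it's usually less reliable. Remove slow COP drift, and check for belt crossovers and noisy COP at low loads.

Plot the divergence curves too. The rapid rise tends to end within a stride for vertical force but last two or so for mediolateral COP and longer for anteroposterior, so one default window can catch different parts of each. Unless a slow tail dominates, try fitting between 10% and 90% of each curve's rise. That isn't necessarily more precise, so test it against your default.

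Next, simulate shorter visits using the first two, three and four minutes of one, two or three walks. Compare one long segment with the average of several 50-stride or 100-stride segments. For each option, calculate the within-person standard error of measurement and the age effect, bootstrapping by participant. Choose on 30 people and check on the other ten, keeping only changes that improve precision while preserving the age effect. Exponents depend on segment length, so reprocess the old data to match.

Look at trial order too. If the first walk differs, protect about six minutes of familiarisation. If the third drifts in the oldest volunteers, dropping it may help both precision and comfort. Should short segments prove too noisy, fall back on two five-minute walks.

Finally, bring 15 to 20 people back within a fortnight, at the same speed and in the same shoes. Individual tracking depends on between-day error, which single visits can't reveal. The minimal detectable change is 2.77 times that standard error. If day-to-day variation dominates, averaging two short visits will help more than extra walking.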